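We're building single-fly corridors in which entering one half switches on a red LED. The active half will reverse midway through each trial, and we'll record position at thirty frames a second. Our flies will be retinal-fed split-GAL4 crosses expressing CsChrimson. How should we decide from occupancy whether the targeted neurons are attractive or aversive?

Most people would worry about a favoured end, but your reversal cancels that.

What remains is that stimulation arrives bundled with genetic tools and light, and a tool's own effect gets added to the one you want. In fly rescue experiments, a glial driver can worsen the very defect being repaired, possibly by disrupting a gene, so real rescue looks like none. Here, a liking for the light could offset aversion and leave occupancy at half.

In quadrant arenas, empty split-GAL4 flies with the effector can prefer red light although empty GAL4 flies don't, so zero preference may be avoidance. I can only suspect this in corridors. To find out, cross both empty hemidrivers to your effector and include the offspring in every session, with matching food and light. Subtract their mean lit-time fraction from each line's, and judge valence by that difference and its confidence interval.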